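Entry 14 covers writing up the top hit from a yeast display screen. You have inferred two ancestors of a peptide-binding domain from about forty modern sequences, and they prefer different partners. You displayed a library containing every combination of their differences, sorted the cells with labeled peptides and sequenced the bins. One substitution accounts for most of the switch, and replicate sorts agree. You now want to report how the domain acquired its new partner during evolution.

Check when the hit arose before calling it the cause. The library exhausts a list of inferred differences, and that list may be wrong. With few descendants sampled, independent later gains of a residue can be reconstructed as one early change. A powerful residue will top the screen either way, while the real cause may be missing from the library.

1. Expand the alignment, which matters more than any further sorting. Collect all usable homologs, including transcriptome sequences. Sample within every major lineage, particularly its early-branching members, and add close outgroups.
2. Infer the tree and both ancestors again, and make a fresh list of differences.
3. Trace each candidate across the tree, recording its posterior probabilities at both nodes and its number of origins. Suspect convergence when separate nested clades carry it but early-branching descendants do not. Repeat with subsets of increasing size to see whether its position stabilizes.
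4. Inspect the codons. Where a replacement requires two or three nucleotide changes, search for lineages with intermediate residues. That distance calls for caution but does not exclude the replacement.
5. Display the revised candidates in the revised older ancestor. If there are too many, begin with those within about 10 Å of the peptide and retained in most descendants. Include combinations to detect interactions, and retest the strongest in another reconstruction.
6. Name a likely historical cause only if both placement and binding effect hold. Meanwhile, write: "This substitution is sufficient to switch binding in the reconstructed background, and its timing depends on current sampling."

Alternative ancestors from the original alignment cannot replace these steps, because they inherit its gaps in sampling. Even old and revised ancestors that bind alike can imply different histories. Evidence for this error is limited, with no known frequency or safe alignment size, so rely on your own subsampling. If dense sampling supports one origin on your branch, little concern remains.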